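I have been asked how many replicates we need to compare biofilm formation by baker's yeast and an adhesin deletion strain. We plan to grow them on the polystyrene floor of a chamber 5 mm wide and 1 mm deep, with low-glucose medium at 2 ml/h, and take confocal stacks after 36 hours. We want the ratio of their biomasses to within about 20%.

Before calculating anything, I notice that the stacks tell me where material is, while our claim concerns what it is fixed to. If a measurement includes hangers-on, repetition just estimates the wrong total more precisely. Purified photosystems have this problem: loose pigment travels with them and is read as built in, and replicates miss it if the carryover is consistent.

My hangers-on would be sedimented yeast. Wall shear is below 1 mPa, and flow this gentle can leave unattached bacteria in place. I suspect the same for yeast, which sinks readily. The deletion strain would then look better at forming biofilm than it is.

So I need a pilot with a flush. I'll increase the flow through spare wild-type chambers until drifting stops and retained biomass plateaus without tearing. Both strains will get that same rate and duration, with the same fields viewed before and after. If my suspicion is right, the deletion strain should lose proportionally more. I'll check the remaining clumps with a viability stain suited to yeast, and calculate replicates from the variation in attached, living biomass.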